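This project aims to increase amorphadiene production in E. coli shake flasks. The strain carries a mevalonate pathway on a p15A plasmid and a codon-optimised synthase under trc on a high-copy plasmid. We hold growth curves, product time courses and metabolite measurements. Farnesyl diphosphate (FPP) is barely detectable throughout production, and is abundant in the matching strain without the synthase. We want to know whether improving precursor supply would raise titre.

Rationale. A synthase under trc can restrict output when the mevalonate pathway delivers FPP faster than the enzyme consumes it. FPP then accumulates and inhibits mevalonate kinase, and the first move would be to express the synthase from T7 in a DE3 host. Our producer keeps FPP near the detection limit, and the strain without synthase shows that the assay can detect accumulation. The enzyme is keeping up, so we will retain the host and promoter and test supply in the ordinary way.

Procedure.

1. We will start cultures from three independent colonies and divide each among flasks receiving 0, 5 or 10 mM mevalonate at induction. Medium, starting pH, IPTG and induction density will be identical.
2. Flasks will be one-quarter full of Terrific Broth with 4% glycerol. Each will receive one-fifth volume of nonane and be shaken at 30°C.
3. At 24, 48 and 72 hours after induction, we will record cell density, measure intracellular FPP and quantify amorphadiene by calibrated gas chromatography.
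4. We will calculate titre as overlay concentration multiplied by overlay volume and divided by aqueous volume, correcting for evaporated solvent.
5. The primary outcome will be the difference in 72-hour titre between supplemented and unsupplemented flasks from the same colony, reported with a confidence interval. We will also report product per unit biomass.

Decisions. If supplementation raises titre, we will work on the enzymes that make mevalonate. If titre is unchanged and FPP remains low, we will examine mevalonate uptake, the steps from mevalonate to FPP, and expression burden. We will reconsider synthase expression only if improved supply causes FPP to build up without a matching rise in product.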